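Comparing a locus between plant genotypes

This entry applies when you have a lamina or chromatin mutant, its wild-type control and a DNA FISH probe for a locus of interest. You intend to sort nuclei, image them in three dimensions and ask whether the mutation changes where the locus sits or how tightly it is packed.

Start with light fixation, using 0.1% formaldehyde for Marchantia repeats.

1. Try 0.1%, 0.3% and 1% on both genotypes at constant time and temperature, because fixation that suits wild type can erase even an abundant repeat's signal in a mutant.
2. Count intact nuclei with any signal, because altered loci may be faint.
3. Use one concentration giving high, similar detection, intact outlines and the usual wild-type pattern, so that measurements are comparable.
4. Repeat this for new loci or species, because 0.1% has only qualitative support from one repeat.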